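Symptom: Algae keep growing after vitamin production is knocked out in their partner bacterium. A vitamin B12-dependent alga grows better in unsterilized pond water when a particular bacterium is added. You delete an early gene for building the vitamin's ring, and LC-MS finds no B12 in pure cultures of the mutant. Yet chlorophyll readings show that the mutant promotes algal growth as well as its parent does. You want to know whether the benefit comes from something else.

Possible cause: The mutant may still make B12 in pond water. Many bacteria import cobinamide, an incomplete form released by other microbes, and finish it with enzymes that an early deletion leaves intact. A negative pure culture cannot exclude this.

Action: Map where cobinamide enters your strain's pathway. In the parent, make an in-frame deletion beyond that point, for example in the cobalamin synthase gene. Compare the parent and both mutants with the alga in the same pond water.

Next, grow each strain in defined medium with and without cobinamide, measuring both B12 and support of algal growth. Include solvent and cobinamide-only controls, and use a dose that neither helps nor harms the alga alone.

Interpretation: Outside precursor is the likely explanation if only the late mutant loses benefit and feeding rescues the early mutant but not the late one. If both mutants retain the benefit, their B12 is probably dispensable here.

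Verification: This route needs confirming in each system. Complement the late deletion, measure cobinamide and B12 in the water, and compare bacterial counts, since poor growth could also reduce the benefit.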